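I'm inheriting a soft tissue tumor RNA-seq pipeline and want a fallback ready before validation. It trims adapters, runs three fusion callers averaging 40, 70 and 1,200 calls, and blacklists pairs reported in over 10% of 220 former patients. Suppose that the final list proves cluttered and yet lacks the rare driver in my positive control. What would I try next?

The blacklist gives full credit to any one report, though the reporters differ enormously in restraint. That arrangement can fail both ways. The loosest reporter's habitual errors condemn real things, while its occasional errors are too rare to catch.

The 1,200-call program could thus explain both the missing driver and the clutter. Raising the cutoff would admit more junk, and checking enrichment by diagnosis is unlikely to help if the false calls span diagnoses.

I'd first confirm that the control's fusion is in the raw outputs, then split its historical count by caller. If one program supplies the excess, that identifies the fault. The repair is to keep caller labels throughout and put agreement ahead of recurrence: two of three votes per sample, old or new, with the 10% calculated from agreed calls only. Rerunning the control without any known-pair rescue should then give a shorter list containing the driver.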